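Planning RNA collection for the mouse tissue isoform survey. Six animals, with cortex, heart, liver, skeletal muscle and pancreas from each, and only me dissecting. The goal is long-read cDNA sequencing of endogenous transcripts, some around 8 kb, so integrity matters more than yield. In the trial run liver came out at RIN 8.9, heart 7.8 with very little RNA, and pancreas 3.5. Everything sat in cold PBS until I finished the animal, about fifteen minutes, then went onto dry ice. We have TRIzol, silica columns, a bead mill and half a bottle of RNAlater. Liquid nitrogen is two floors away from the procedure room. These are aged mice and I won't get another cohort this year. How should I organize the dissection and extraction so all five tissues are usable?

Take the pancreas first and homogenize it immediately, then freeze everything else as it comes out. Drop the PBS hold, since pancreatic RNases act within minutes. The poor heart yield probably reflects incomplete disruption of fibrous tissue.

1. Rehearse on a spare mouse through to RIN before touching the cohort. Bring down a dewar of liquid nitrogen, prelabel tubes and finish each animal before euthanizing the next.
2. Within about two minutes of death, put 10 to 20 mg of pancreas into 1.5 mL of cold TRIzol, bead mill it at once and move the lysate to dry ice. If the mill cannot come to you, snap freeze the tissue and later homogenize it without thawing. Make two or three tubes.
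3. Change instruments, then collect cortex, liver, heart and muscle, aiming to finish within ten minutes. Blot off blood and freeze several 20 to 30 mg pieces of each. Foil on dry ice works if nitrogen is impractical. Store at minus 80 °C.
4. Pulverize heart and muscle under nitrogen. Mill each frozen tissue in 1 mL of TRIzol, using two or three 20 second bursts with cooling between them.
5. Spin out debris at 12,000 g for ten minutes at 4 °C. Add 0.2 mL of chloroform per mL, spin again and take the aqueous phase conservatively. Mix with an equal volume of 70% ethanol and purify on columns with DNase. Extract pancreas separately.
6. Aim for RIN 8 or above, accepting about 7 for pancreas. Check cDNA sizes in a pilot library, because RIN does not guarantee intact 8 kb transcripts.

Save the RNAlater for the pancreas. Soaking penetrates too slowly, but injecting it in situ until the tissue swells is a good fallback if the rehearsal disappoints. If heart yield stays low, try a proteinase K protocol for fibrous tissue on a spare piece.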